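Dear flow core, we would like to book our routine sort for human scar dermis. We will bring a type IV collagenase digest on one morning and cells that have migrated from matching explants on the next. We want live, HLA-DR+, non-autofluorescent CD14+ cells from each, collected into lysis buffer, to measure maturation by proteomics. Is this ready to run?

Thanks for the details. Your gate stays fixed, but the cells reaching it arrive by different routes. A constant assay can end up viewing a different part of its subject, and report that as change. In replication studies, a deletion can slide an unchanged PCR site closer to a peak of new DNA, making the origin look stronger.

Here migration could slide your sample toward the mobile cells. Proteins of those left behind would be scored as lost during maturation.

Please run a pilot first. In healthy dermis, CD14+CD1c− macrophages can stay in place while CD14+CD1c+ dendritic cells leave, which makes it necessary to sort the double positives from both preparations. Not every lab sees this, and scar may differ. Add CD1c, bring fluorescence-minus-one controls for both days, and digest the used explants too. If CD1c− cells persist there and are scarce in the medium, we will collect CD14+CD1c+ cells on both mornings.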